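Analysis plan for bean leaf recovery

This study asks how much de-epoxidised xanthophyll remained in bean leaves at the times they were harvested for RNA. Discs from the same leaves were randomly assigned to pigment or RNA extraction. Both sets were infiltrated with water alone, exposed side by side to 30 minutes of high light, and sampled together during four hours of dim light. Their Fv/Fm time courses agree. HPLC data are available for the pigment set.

We will apply the pigment set's recovery curve directly to the RNA set. For each harvest, we will report the mean and confidence interval across leaves of 100 × (Z + 0.5A)/(V + A + Z), using zeaxanthin, antheraxanthin and violaxanthin.

Sharing a curve would be unsafe if one set had received streptomycin, which blocks photosystem II repair and can retard epoxidation even when Fv/Fm agrees. Here every disc received only water and identical handling, so the sets differ only by random assignment. No second pigment series is required.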